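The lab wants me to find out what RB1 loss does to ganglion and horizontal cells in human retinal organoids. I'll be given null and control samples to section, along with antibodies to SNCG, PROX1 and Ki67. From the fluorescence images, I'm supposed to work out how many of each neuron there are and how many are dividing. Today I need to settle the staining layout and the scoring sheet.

Normally I'd pair each lineage antibody with Ki67, but here that would count tumor-like cells as neurons. Dividing cone precursors in the null organoids carry SNCG and PROX1, so my images could suggest a neuronal boom while sequencing showed those neurons losing share.

Identity has to be decided within each cell. That means four stains together on every section: DNA, Ki67, one lineage marker and a cone marker that spares control ganglion and horizontal cells. Before entering any SNCG+ or PROX1+ cell, I'll look at its cone channel. Negatives go under candidate neurons, and positives get tallied apart.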